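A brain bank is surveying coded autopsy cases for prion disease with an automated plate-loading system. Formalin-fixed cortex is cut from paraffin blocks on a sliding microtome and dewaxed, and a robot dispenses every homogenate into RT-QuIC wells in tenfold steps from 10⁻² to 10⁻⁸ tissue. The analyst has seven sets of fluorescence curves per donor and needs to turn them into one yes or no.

Counting a reaction at any dilution could mislabel unaffected donors. Signal comes from the donor's prions, transferred prions or spontaneous aggregation. Transferred prions can react repeatedly, so eliminate them physically: deface with one new blade, sample with another, and recut suspects likewise. Spontaneous reactions may fade on retesting and, depending on the laboratory, affect 10⁻² to 10⁻³, where dewaxed tissue shows little inhibition. Genuine seeding usually survives further dilution. It follows that, after clean cutting, calls belong at one dilution best separating known positives from dozens of matched negatives. Begin at 10⁻⁴ tissue, meaning 10% homogenate diluted 1:1,000.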